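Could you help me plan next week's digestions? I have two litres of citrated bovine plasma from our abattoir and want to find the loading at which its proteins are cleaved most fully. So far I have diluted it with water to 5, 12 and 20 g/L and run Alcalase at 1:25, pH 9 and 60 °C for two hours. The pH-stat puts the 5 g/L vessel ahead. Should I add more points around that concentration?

Remove the small solutes before adding points. They can hold the measured degree of hydrolysis (DH) down by roughly a third even at 5 g/L, so your best vessel probably understates what the proteins can reach. Adding water leaves their amount per unit of enzyme unchanged.

Set some plasma aside. Dialyse the remainder in the cold against distilled water, using tubing with a cutoff near 14 kDa, until the bath stays near fresh-water conductivity, about 1 µS/cm. Assay protein again, since dialysis changes its concentration, and base every dilution and enzyme dose on that value.

Digest both preparations at 5 and 20 g/L. DH (%) is 100 × V × N / (m × 0.992 × 8.3), with V in mL of base, N its normality and m in grams of protein.

Expect dialysed plasma to give a higher, flatter line. If your trend vanishes, do not attribute it to protein concentration. The evidence covers only one enzyme and plasma source, so confirm your own gap with a free amino group assay.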